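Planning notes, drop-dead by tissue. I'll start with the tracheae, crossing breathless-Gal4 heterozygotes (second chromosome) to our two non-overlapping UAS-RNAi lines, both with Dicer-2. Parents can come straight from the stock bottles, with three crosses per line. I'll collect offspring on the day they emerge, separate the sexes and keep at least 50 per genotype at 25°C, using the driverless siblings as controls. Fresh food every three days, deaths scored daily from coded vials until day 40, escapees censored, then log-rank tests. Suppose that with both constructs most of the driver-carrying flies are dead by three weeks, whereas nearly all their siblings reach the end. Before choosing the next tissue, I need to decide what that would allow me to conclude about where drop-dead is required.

The survival curves respond to anything lethal that is inherited with the driver chromosome. Two non-overlapping hairpins make a shared off-target unlikely, and the siblings control for food, handling and the undriven UAS insertions. Both crosses do, however, share the Gal4 insertion and driven Dicer-2.

If drop-dead were dispensable in these cells, the driver or Dicer-2 would have to kill most flies within three weeks unaided. Insertion and background effects can shift lifespan modestly, but one copy of a routinely used driver is very unlikely to cut a roughly two-month life to a third. The expected result would instead be that both groups mostly reach day 40. A driver plus Dicer-2 cross would confirm this cheaply. Expression outside the tracheae, whether from the insertion site or normal breathless activity in cells such as midline glia, limits anatomical precision, but the tracheae are the dominant site and the likeliest explanation.

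Taking parents from stock bottles could introduce already-mated females. Their stray offspring would lack either driver or hairpin and should live normally, diluting the effect rather than creating it. Collecting virgins avoids this.

The result would therefore support the conclusion that drop-dead is required in breathless-expressing cells, most probably the tracheae, for normal adult survival. It would not show that this is the only site, that tracheal expression is sufficient, or whether the need arises during development or adulthood, since knockdown spans both. Moving on to the next tissue is reasonable.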